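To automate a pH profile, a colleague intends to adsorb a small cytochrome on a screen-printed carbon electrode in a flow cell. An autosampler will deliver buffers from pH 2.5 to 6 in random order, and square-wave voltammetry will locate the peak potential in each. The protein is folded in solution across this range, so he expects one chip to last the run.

A direct electrode signal can vanish at a pH that the dissolved protein tolerates. The copper protein AcoP stays folded down to pH 2.8, but most of its wave on graphite is gone at pH 3.5. It appears to stay gone back at pH 4.8, although support for that is only anecdotal. Square-wave detection also depends on electron exchange with the surface, so an early acid injection could compromise every later reading.

How many proteins share this behavior is unknown, and his needs a check. He should obtain a stable peak at pH 6, inject a target buffer, then restore pH 6 and rescan over time. A second chip should receive the same injections using only pH 6 buffer, to account for washout. Recovery to that control's level permits reuse. A persistent shortfall calls for a new chip at each pH, stepping down gradually to find where the peak remains stable.

He should program the first run with the strongest acid last, and randomize only within the range that passes.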